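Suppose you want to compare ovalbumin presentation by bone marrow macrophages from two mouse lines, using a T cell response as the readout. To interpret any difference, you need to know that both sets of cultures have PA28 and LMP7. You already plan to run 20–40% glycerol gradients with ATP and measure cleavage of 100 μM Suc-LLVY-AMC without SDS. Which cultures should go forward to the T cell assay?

You will need two blots to answer that, one for PA28 and one for LMP7. It is tempting to trust a healthy activity peak, since PA28 is such a strong activator of purified cores. Yet macrophages from mice born without PA28α/β give almost the same cleavage on these gradients. You could carry deficient cells into the presentation assay and credit any difference to the wrong cause.

What about LMP7? Here its loss does bring cleavage down, with about as many cores remaining. But the answer changes from lab to lab. In other preparations, activity can hold steady or rise sharply, so you have to check your own.

Grow wild-type macrophages and both knockouts alongside your cultures. Verify them by blot, put equal protein through your intended procedure, and then do it again with independent cultures. If a knockout consistently stands apart, in either direction, cleavage earns a place as a first screen for that protein. If it overlaps wild type, it does not. Either way, take forward the cultures whose blots show both proteins.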